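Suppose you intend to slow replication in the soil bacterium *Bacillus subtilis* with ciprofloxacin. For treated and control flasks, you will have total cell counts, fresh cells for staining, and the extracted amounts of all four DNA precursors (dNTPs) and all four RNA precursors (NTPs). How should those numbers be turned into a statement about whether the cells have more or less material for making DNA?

Let I be the number of intact cells extracted, d the amount of one dNTP in each, and n the summed NTPs in each.

Assuming damaged cells retain almost nothing, the extract contains D = I × d and N = I × n.

Dividing by the total count T gives D/T = d × (I/T). Under that assumption, damage alone looks like depletion.

Dividing by N instead cancels I, leaving D/N = d/n. Between flasks, therefore:

Fold change in ratio = fold change in d ÷ fold change in n.

The ratio follows d only if n is constant. Doubling n halves it without any shortage.

These measures really do diverge in *Sulfolobus solfataricus*, where hydroxyurea decreases raw nucleotides and viability but lifts dATP, dGTP and dTTP two- to threefold relative to NTPs. A similar divergence in *Bacillus* could reverse your conclusion. Which dNTPs increase is system-dependent, and findings vary among labs, so calculate all four.

Obtain I by counting cells that exclude a damage-detecting dye. If N/I is unchanged, report D/N. If it moves either way, report D/I.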